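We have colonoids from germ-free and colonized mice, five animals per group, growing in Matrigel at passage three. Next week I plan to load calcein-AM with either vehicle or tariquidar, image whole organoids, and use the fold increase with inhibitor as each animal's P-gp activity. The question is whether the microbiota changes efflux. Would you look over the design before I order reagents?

Change the substrate and the culture format. Colonization can raise carboxylesterases strongly alongside P-gp, and esterases generate your signal. In a simple model, your fold increase equals 1 + p/(h + d), where p, h, and d describe pumping, hydrolysis, and passive escape. A large rise in h can shrink that ratio and brighten the organoids even when p increases. Exported substrate also stays in the enclosed lumen. Your design could give the wrong direction.

1. Seed each animal's cells on permeable inserts, and verify polarity and barrier integrity.
2. Follow rhodamine 123, which is already fluorescent, across the monolayer in both directions, with and without tariquidar.
3. Compute permeability as linear transport rate/(area × initial donor concentration), then divide the basolateral-to-apical value by its opposite.
4. Compare how far inhibition lowers this ratio toward one in each group, and check agreement with apical P-gp staining.

It is uncertain whether esterase induction survives passaging, so save lysates and measure initial calcein-AM hydrolysis per milligram of protein.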